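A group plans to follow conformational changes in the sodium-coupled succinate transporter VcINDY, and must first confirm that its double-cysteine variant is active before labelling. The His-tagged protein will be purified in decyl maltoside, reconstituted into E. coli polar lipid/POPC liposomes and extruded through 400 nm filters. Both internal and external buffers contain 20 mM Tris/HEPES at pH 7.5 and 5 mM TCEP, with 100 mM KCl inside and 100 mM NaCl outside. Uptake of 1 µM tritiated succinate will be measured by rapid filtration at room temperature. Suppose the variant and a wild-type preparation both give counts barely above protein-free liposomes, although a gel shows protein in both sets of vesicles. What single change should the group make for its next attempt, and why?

Wild type fails alongside the variant, so the cysteine substitutions are unlikely to be the cause, and I should look for something shared. The gel shows that protein accompanies the vesicles, although it cannot show that the protein is functional.

Decyl maltoside, the lipid mixture and 400 nm extrusion are all reasonable for a bacterial transporter. Residual detergent could make the vesicles leaky, but nothing given points to poor removal. Mixed orientation should at worst reduce the signal. The sodium gradient points inward, the salts are osmotically balanced, and succinate at pH 7.5 is mainly the transported dianion. A concentration of 1 µM is suitable for a tracer assay, provided nothing competes with it.

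Moving three sodium ions with each succinate carries positive charge inward, so an opposing voltage could develop. Valinomycin with the internal potassium would relieve that and probably increase uptake. However, such a steep sodium gradient should give measurable early transport without it, so voltage is a weak explanation for almost no signal.

That leaves TCEP, which is easy to regard as merely protecting the cysteines. It is also a small molecule with three carboxyethyl arms, largely ionised at this pH, and it is present at five thousand times the succinate concentration on the outside, with as much again inside. VcINDY recognises its substrates through their carboxylates, so TCEP could plausibly occupy or obstruct the site. Even binding in the high micromolar range would suppress most uptake of a subsaturating tracer, and would affect both proteins equally. TCEP hydrochloride can also acidify a weak buffer, but I take the stated pH as the final value.

The group should replace TCEP with 1 mM fresh DTT in both the internal and external buffers, keeping everything else the same. DTT is essentially uncharged and has no carboxylates, so it should keep the cysteines reduced without competing. They should run wild type alongside again, and remove the DTT before labelling because it would consume a thiol-reactive probe. I am moderately confident that this will restore uptake, since the inhibition is inferred from TCEP's structure and excess and has not been demonstrated here.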